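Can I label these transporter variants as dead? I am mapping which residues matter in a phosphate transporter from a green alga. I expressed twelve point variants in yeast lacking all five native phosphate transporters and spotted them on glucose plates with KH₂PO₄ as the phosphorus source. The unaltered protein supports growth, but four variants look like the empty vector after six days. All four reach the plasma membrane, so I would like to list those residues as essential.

Not yet. Your plates make each variant supply all the cell's phosphorus, so residual activity could look like none. Pregrow the strains with 1 mM glycerol-3-phosphate (G3P), an organic source that sustains basal growth. Wash them, starve them of phosphorus for four hours, and spot them on 0, 0.1, 1 and 10 mM phosphate, each with and without 1 mM G3P. Read supplemented plates around day three and the others through day six. Outgrowing the empty vector only with G3P suggests weak transport, provided the advantage depends on phosphate. Few proteins have been tested this way, so verify with radiolabeled uptake.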